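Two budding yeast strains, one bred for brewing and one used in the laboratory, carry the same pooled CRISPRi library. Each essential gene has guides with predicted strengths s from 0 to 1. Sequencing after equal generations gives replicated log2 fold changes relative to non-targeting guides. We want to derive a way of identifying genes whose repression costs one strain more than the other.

Depletion saturates as repression increases, so model fitness as f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M.

Even guides rated zero can repress. For very sensitive genes, M may therefore be negative, making f approximately B almost everywhere.

With a shared plateau, the between-strain difference D(s) then vanishes except near zero. A gap d over width w contributes only dw to the area, whereas D(0) retains it.

Hence calculate both mean D and D(0) for every gene, and report as candidates all genes for which either 95% interval excludes zero.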